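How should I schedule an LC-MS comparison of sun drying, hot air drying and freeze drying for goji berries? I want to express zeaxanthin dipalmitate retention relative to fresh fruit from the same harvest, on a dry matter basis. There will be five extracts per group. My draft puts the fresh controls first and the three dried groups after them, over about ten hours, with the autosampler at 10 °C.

Change the autosampler to 20 °C before you load anything. Goji extracts held at 10 °C give up close to a tenth of their zeaxanthin dipalmitate signal per hour, while those at 20 °C keep it. In your draft, the controls would be measured early and the dried fruit after hours of decline. You would charge that loss to drying, and the last treatment would be penalized most.

Degradation needs its own precautions. A practical choice is amber vials plus butylated hydroxytoluene, which appears to improve stability, at 0.2% w/v in the first ethanol:hexane extraction and 0.1% in later hexane extractions.

For each sample, you can take the dried extract from 50 mg of fresh berry, or the equivalent dry matter, and add 300 µL of methyl tert-butyl ether and 600 µL of ethanol. Run a tenfold dilution in that solvent as well, since saturated control peaks would inflate retention.

Calculate retention as 100 times the dried fruit's content divided by the fresh fruit's content, both per unit dry matter. Interleave the four groups and complete the sequence at 20 °C within a day.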